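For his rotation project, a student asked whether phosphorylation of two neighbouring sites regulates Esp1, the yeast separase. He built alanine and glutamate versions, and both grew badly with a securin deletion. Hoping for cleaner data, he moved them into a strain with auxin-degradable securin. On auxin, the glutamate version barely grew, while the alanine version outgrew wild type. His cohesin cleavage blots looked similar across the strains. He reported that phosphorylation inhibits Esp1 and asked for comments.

Cells with a little securin left can behave oppositely to cells with none. Deletion delays anaphase, because securin helps import and activate separase, and it can be aggravated by both weak and hyperactive alleles. Partial depletion can advance anaphase and make excess separase activity the limit on growth. His plates may therefore mean that phosphorylation stimulates Esp1. He should proceed as follows, giving priority to step 3.

1. Keep the wild-type, alanine and glutamate versions in matched PDS1-AID OsTIR1 strains, and quantify the remaining securin through a synchronous cycle.

2. Spot serial dilutions at 25°C with and without 500 µM indole-3-acetic acid. Adjust auxin until the degron control is sick but scorable.

3. Compare centromeric wild-type ESP1 with empty vector in that control. Only if added ESP1 is harmful should he call the glutamate version more active and the alanine version less active. Rescue invalidates this reading, and no effect leaves the direction unknown. Suppression by a poorly cleaved cohesin subunit lacking its Polo kinase sites would corroborate excess activity.

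4. Test each version alongside wild-type ESP1, on plasmids and in heterozygous diploids homozygous for the degron. Harm should increase from weak to wild-type to hyperactive copies. Either mutant class can be semi-dominant, so dominance does not prove gain of function.

5. Add auxin 30 minutes before G1 release and image labelled spindle poles every minute. Elongation is premature if spindles exceed 2 µm within 10 minutes of pole separation and 2.5 µm within 15. When the criteria conflict, look for a metaphase plateau.

6. Measure Smc3-GFP between poles under 2 µm apart. Normal enrichment is about 1.5 times nuclear background, and excess activity should erode it. Bulk cleavage blots can miss this difference.

Support for this approach is limited to phosphosite alleles in one background at 25°C, so he should repeat step 3 whenever conditions change. His conclusion should concern cellular function, since none of this measures catalytic rate.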